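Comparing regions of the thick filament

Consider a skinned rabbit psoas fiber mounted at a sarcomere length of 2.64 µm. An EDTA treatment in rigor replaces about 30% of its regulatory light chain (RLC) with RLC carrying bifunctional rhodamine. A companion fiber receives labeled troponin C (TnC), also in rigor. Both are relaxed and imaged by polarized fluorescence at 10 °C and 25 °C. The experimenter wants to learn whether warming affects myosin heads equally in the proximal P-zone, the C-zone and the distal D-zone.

Give each zone its own label density, expect the most label outside overlap, and judge conformation from orientation. RLC should be brightest in the P-zone, and TnC in the I-band.

Assuming even labeling underestimates the central RLC signal. Arguing that strained, actin-bound heads give up their RLC more readily makes that error worse. Incoming protein seems to be limited chiefly by access to the crowded lattice. This mechanism is inferred, and experience differs among laboratories, so establish the pattern in your own fibers as follows.

1. Locate overlap as it was during exchange. Subtract the thin-filament length from half the sarcomere length. Here, 1.32 − 1.1 puts its start about 0.22 µm from the M-line, leaving much of the P-zone open.

2. Measure the point spread function (PSF) with small beads. A width near 470 nm merges the two P-zones, so the bare zone may produce no dark stripe.

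3. Fit total intensity with zonal densities, ρ, convolved with the PSF. Start nonspecific binding at 10%. Fit a uniform model too, because even a uniformly labeled filament has dim tips after blurring.

4. Use the four pairings of parallel and perpendicular excitation and emission to calculate P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the angle between probe and filament. This quantity is normalized for the amount of probe.

5. At each temperature, fit zonal values using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], with ⊗ denoting convolution. Compare the changes on warming among zones.

6. Repeat with uniform densities. P2 should shift only slightly, but confirm this. Check also that relaxed TnC has flat P2 and that sarcomere averages agree with whole-fiber readings.

Exchange at a longer length should widen the bright RLC center, although that prediction is untested. Do not carry these expectations over to relaxed exchange, near-complete replacement or genetically encoded labels.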